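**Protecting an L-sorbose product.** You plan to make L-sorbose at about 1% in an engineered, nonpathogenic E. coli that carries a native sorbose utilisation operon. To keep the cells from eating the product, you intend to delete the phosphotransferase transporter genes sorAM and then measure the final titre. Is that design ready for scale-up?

This design leaves the catabolic enzymes intact. Strain PBIO729 grows on 1% sorbose without sorAM, and my guess is that other phosphotransferase systems let it in. Deleting the reductase gene sorE stops its use, although sorbose then impairs growth.

Your host need not behave identically, so give its transporter mutant about 72 hours on sorbose alone, with parent, glucose and carbon-free controls. Keep it if it shows no use. Otherwise, try deleting sorE in frame, retest, complement, and measure sorbose inhibition separately from titre before scaling up.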